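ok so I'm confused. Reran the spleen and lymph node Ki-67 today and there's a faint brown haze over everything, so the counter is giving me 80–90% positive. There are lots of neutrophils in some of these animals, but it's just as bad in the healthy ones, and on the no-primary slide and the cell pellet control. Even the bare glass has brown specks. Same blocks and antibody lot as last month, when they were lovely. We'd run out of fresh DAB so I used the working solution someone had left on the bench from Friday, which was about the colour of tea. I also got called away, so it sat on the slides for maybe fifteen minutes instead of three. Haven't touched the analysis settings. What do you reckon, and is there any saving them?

It's almost certainly the DAB. Tea-coloured working solution has already oxidised and drops brown precipitate on everything, and fifteen minutes made it worse. The specks on bare glass and the dirty no-primary slide fit that, while neutrophil peroxidase wouldn't explain the glass or the pellet. The counter is just reading haze as positive.

I'd recut and restain, since DAB is essentially insoluble and stripping it tends to damage the tissue. Wait for new stock, make it up just before use, and check it's clear or only faintly tinted. Develop for your usual three minutes with a timer, then stop in water. Run one known good block and a no-primary slide first. If those are still hazy, try fresh buffer and check the peroxide block. If you get called away again, leave the slides in buffer before adding DAB, where they'll happily wait.

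If any sections are irreplaceable, soak off the coverslips, rehydrate and wash well in buffer with Tween. That may shift loose specks, though probably not the haze. Where true positives are clearly darker, a blinded manual count could give you a rough figure, but I wouldn't pool it with last month's data.

Discard today's counts and leave the analysis settings alone, as raising the threshold would lose weak positives. The old DAB goes in hazardous waste.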